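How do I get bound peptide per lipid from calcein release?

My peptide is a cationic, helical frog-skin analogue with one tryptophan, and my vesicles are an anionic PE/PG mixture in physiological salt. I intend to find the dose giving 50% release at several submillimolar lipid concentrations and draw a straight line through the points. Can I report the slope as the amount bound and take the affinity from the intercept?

Your line is P = x(L + W/K), with total peptide P, lipid L and water W = 55.3 M. It estimates equally effective doses within the fitted range, but the bound ratio x and coefficient K are only apparent. With L18W-PGLa on POPE:POPG, this K exceeds the tryptophan value by up to about eightfold, which by itself convicts neither method. Be prepared for a mismatch with yours, and test for it early.

If your tryptophan's emission shifts on binding, do this:

1. Incubate dye-free mixtures for an hour, then collect stirred, blank-subtracted spectra with 280 nm excitation.
2. Fit a known concentration C of peptide alone with a log-normal band of amplitude A₀.
3. Fit mixtures with that shape at amplitude A, plus an unconstrained bound band.
4. Calculate free peptide F = CA/A₀, then x = (P − F)/L and K = xW/F.

Most importantly, ultrafilter two or three mixtures identical to those used in both assays, alongside a lipid-free recovery sample, and measure F directly.

Cover your whole working range, as the spectral K for L18W-PGLa varies non-monotonically with both concentrations. Report spectral values unless filtration contradicts them, in which case report filtration.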